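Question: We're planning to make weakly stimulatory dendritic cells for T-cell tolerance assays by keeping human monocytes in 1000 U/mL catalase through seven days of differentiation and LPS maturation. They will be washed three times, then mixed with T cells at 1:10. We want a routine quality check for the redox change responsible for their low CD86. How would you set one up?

Best answer: Enzyme carrying over to the T cells would be many people's first thought, but your washes deal with that. The harder issue is defining a cell's condition by a chronic change to its surroundings. Given days, a cell can counter the removal of something it manufactures, so the direction of the internal change must be found by measurement.

If your check equated successful catalase treatment with low cellular oxidants, it could reject the very batches you want. These cultures tend to become brighter with oxidant dyes even though medium peroxide declines, probably because the cells increase their output.

Keep two separate records for each batch, both relative to untreated cells from that donor: supernatant peroxide by Amplex UltraRed with peroxidase, and median CellROX minus unstained background. Before setting pass limits, find out whether brightness matters to the phenotype. Run treated and untreated cultures with vehicle or a non-toxic, signal-lowering dose of the antioxidant MitoQ, beginning at 20 nM. Adopt raised CellROX as a criterion if suppressing it reverses catalase's effect on CD86.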